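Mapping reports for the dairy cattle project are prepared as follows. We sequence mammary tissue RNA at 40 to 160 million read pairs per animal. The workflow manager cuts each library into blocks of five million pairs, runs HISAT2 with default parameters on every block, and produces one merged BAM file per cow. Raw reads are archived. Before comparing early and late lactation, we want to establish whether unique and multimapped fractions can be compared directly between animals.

Each merged file is the product of 8 to 32 aligner processes, each of which built its own list of splice sites from the reads it saw. Learned sites appear mostly to give reads further places to align. A block knows fewer sites than the whole library would, so some reads with several possible origins are recorded as having one.

1. Record the number of HISAT2 processes for each cow. Node counts can mislead, because processes on the same node do not share what they learn.
2. Select a representative library and align it intact, in 8 blocks and in 32. Using the same reads separates processing from biology. Run both extremes, since four times as many blocks will probably less than double the shift.
3. Tabulate unique reads and secondary alignments, and convert each difference to 100 × (merged − unsplit) / unsplit. This is the central check. Secondary alignments are likely to fall by something near a tenth and unique reads to rise by a percent or two. Alignment rate makes a poor test, as it typically gains under a tenth of a point.
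4. Link unique reads across runs by read name and mate, count differing chromosomes or positions, and compare mismatch rates. A fraction of a percent may relocate, and mismatches may edge upward. Do not report the extra unique reads as an improvement, since nearly all were previously multimapped.
5. Investigate changes that run the other way or greatly exceed these sizes. The guidance comes from limited human data and the explanation is unproven, so cattle libraries need their own baseline.
6. Adopt one chunking scheme with a few multithreaded processes for all animals. This limits the artefact and keeps processing consistent between lactation stages.
7. If many blocks are unavoidable, try `--no-temp-splicesite` with one junction list supplied through `--known-splicesite-infile`. This should give every process the same junctions, but it is untested, so repeat steps 2 to 4 with those options in every run.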